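One part in a thousand: that little driver vector can switch on a fluorescent partner vector in mouse hippocampal neurons. Try it on cerebellar Purkinje cells and infected cells stay dark, probably short of their switching threshold. They need nearer one in thirty.

Now take CORVET, a yeast complex that links membranes. It seems dead on vesicles designed for its cousin HOPS, because it needs much more of the lipid PI3P. Both recipes turn a difference of degree into an apparent inability.

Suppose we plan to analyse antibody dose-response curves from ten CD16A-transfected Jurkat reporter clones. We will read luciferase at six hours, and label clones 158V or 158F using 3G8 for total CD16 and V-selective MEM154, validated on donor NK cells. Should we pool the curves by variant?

Notice that our labels come from a test proven on other cells, whose signal ours may never reach. The donors stand where hippocampus and HOPS stood. If our clones are the demanding partners, dim V clones will be pooled as F.

In NK-92 transfectants, MEM154 can stain V weakly despite clear 3G8 staining, probably because receptor is much sparser than on primary cells. Weak staining there doesn't establish F. For Jurkat, that's a suspicion, and we can't simply pipette in more receptor.

So assign variants by cDNA sequence before pooling. To test the stain, compare sequence-verified V and F Jurkat cells, matched to our clones in culture conditions and 3G8 signal. Trust MEM154 as support only if they separate reproducibly.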